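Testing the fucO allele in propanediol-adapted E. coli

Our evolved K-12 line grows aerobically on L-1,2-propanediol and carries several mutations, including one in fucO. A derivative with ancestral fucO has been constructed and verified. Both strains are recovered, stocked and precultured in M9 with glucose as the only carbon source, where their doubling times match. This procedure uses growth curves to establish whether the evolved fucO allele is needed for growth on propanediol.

Keep the usual glucose precultures and run the standard growth comparison. A preculture needs redesigning when it rewards cells that regain the lost function, typically because it contains the test substrate alongside a rescuing supplement. Suppressors can then accumulate beforehand and make a necessary allele seem dispensable. These cultures see no propanediol before the assay, and the evolved allele confers no growth advantage on glucose, so that concern does not apply.

1. Streak both strains on M9 glucose agar and pick about eight verified colonies of each. Separate colonies provide independent replicates.
2. Grow each colony in M9 glucose, harvesting all at a similar growth stage. Matching their histories keeps handling differences from being mistaken for an effect of fucO.
3. Pellet at 6,000 × g for three minutes and wash three times in carbon-free M9. Leftover glucose would allow some growth regardless of genotype.
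4. Inoculate at OD600 0.01 into the propanediol medium used for the evolution. The question concerns growth under those conditions.
5. Inoculate glucose-supplemented wells from the same suspensions, and leave some wells uninoculated. These confirm viability and provide blanks.
6. Record OD600 with shaking for at least five days, limiting evaporation. A shorter run could miss slow growth.
7. Plot each culture on its own, so that an unusual well cannot distort a mean unnoticed.
8. Sequence all of fucO from revertants that grow on propanediol alone, to confirm their genotype. If the gene is unchanged, retest isolates and sequence their genomes, since mutations can still arise during the assay.
9. Interpret the curves directly. Consistent parental growth beside viable, nongrowing revertants supports a requirement for the allele. Uniform revertant growth without new mutations indicates that it is dispensable, and any difference in rate shows how much it contributes.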